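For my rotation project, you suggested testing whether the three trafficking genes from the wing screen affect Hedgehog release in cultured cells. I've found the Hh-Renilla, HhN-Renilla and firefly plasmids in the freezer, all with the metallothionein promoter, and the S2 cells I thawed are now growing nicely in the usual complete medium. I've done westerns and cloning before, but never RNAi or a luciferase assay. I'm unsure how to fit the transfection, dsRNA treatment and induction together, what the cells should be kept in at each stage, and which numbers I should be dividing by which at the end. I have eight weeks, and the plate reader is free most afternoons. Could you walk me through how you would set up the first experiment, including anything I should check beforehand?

I'd give dsRNA first, transfect next and induce last, so the targets are depleted before any reporter is made. Allow two weeks for preparation, leaving time for three independent runs.

Sequence the plasmids, then check in a pilot that copper induces both luciferases, readings are linear with dilution, and Hh-Renilla is processed on a western (about 56 kDa, against 80 kDa for precursor). Cleavage needs cholesterol, which fly cells can't make and serum may undersupply, and uncleaved precursor stays inside, lowering apparent release. Try a water-dispersible cholesterol concentrate at 0, 0.5×, 1× and 2×, and use the lowest dose at which processing plateaus and cells stay healthy.

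Confirm that S2 cells express your genes. For each, make two non-overlapping dsRNAs of 300 to 500 bp by T7 transcription from PCR products. Use GFP dsRNA as the negative control and Syntaxin 5 as the positive, since dispatched dsRNA is unreliable in this assay.

Keep cells at 25 °C, with triplicate wells per dsRNA and reporter.

- On day 0, seed 250,000 cells per well of a 24-well plate in 200 µL serum-free medium with 5 µg dsRNA, since serum hinders uptake. After an hour, add 400 µL complete medium. From here on, keep all wells at your chosen cholesterol dose.
- On day 2, transfect in complete medium with about 200 ng DNA, using equal parts firefly and one Renilla plasmid.
- On day 4, replace with complete medium containing cholesterol, 0.5 mM copper sulfate and fresh dsRNA. Keep serum at 10% from one lot, because lipoproteins help release Hh.
- After 24 to 36 hours, collect the medium and spin it twice, since stray cells look like released Hh. Lyse the cells in passive lysis buffer. Read Renilla in the medium and both luciferases in the lysate, using white plates and fresh substrate.

Subtract untransfected backgrounds and scale to total sample volumes. Your main measure is medium Renilla divided by medium plus lysate Renilla. Divide that fraction by the GFP control's value. Medium Renilla over firefly is a useful cross-check, while falling firefly flags toxicity or poor induction.

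A convincing hit changes Hh release with both dsRNAs and spares HhN. If both reporters fall, as they should with Syntaxin 5, suspect general secretion. Check knockdown by qPCR in spare wells, and if it is weak, try cotransfecting the dsRNA with the plasmids.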